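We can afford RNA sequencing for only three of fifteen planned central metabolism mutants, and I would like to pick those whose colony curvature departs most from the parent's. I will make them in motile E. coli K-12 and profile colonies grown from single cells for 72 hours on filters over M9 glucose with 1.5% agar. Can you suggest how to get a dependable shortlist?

Most people would rank against the wild type, assuming hard agar takes flagella out of the picture. That risks shortlisting chance irregularities. Filter colonies of one motile K-12 strain, and possibly others, grow asymmetrically, while its ΔfliC colonies are regular enough to expose metabolic differences in curvature.

Before construction, check about 20 parental colonies for roundness and size at 24 and 72 hours. Consistently round colonies need no deletion. If yours are uneven and a matched ΔfliC strain is rounder and steadier, make all fifteen mutants in it and rank them against that parent.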